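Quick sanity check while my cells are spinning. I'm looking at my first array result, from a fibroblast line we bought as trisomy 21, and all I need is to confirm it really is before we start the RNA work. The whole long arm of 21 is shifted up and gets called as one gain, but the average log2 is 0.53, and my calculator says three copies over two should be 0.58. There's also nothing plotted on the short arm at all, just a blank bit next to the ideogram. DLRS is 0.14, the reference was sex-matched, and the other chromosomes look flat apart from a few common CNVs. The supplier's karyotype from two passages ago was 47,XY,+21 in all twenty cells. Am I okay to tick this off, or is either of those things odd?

Yes, tick it off. That is what trisomy 21 looks like on an array, and neither observation is odd.

Your calculation is right, but 0.58 is the ideal value. Measured ratios usually fall a little short because background fluorescence and cross-hybridization pull them towards zero, so 0.53 is a very good result for three copies. There is no reason to read the shortfall as mosaicism. An array can't exclude a small percentage of disomic cells, but with twenty out of twenty trisomic only two passages ago and a clean DLRS of 0.14, I wouldn't spend time on FISH or another karyotype.

The short arm is blank because the array has essentially no probes there. It consists mostly of satellite repeats and ribosomal DNA shared with the other acrocentric chromosomes, so probes couldn't report specifically on 21. You'll see the same gap on 13, 14, 15 and 22. The few common CNVs are just the ordinary differences between your donor and the reference.

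Save the plot with the passage number, and freeze a few vials now if you haven't already, so you can return to the stock you verified. For the RNA work, harvest these and your controls at similar passage and confluence, since trisomy 21 fibroblasts tend to senesce earlier and that can muddy expression comparisons. Go and get your cells.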